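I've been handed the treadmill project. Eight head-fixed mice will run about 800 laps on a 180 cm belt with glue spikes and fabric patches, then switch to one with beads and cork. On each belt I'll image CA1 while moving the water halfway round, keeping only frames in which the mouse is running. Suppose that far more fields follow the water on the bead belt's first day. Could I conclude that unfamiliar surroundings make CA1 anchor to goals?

Activity during drinking stops could masquerade as reward-following fields, but those frames are excluded.

What bothers me is that the switch changes two things at once. The surroundings become unfamiliar, and the animal becomes one that has met the same problem in two places. Unfamiliarity wears off, whereas that history stays, and a measurement taken straight after the switch can't tell which is acting.

My bead belt will still be belt two after any amount of running. CA1 can become largely goal-referenced on a second belt and remain so after equal training, so I could be describing a continuing change as a passing response to novelty. Perhaps mice learn to trust the task over the cues, though that is unproven. The evidence is slight, and labs using virtual reality can see much smaller shifts, for unknown reasons. I need my own test.

I'll start half the mice on beads, and collect every baseline before the switch. I'll test the second belt on day one and again at 800 laps, with 100 laps before and after each 90 cm move. Extra mice will stay on their first belt and be tested on the same days, since repeated moves might themselves encourage goal coding. For each mouse I'll plot goal, space and intermediate fractions. I can argue for novelty if they drift back to baseline. If the bias holds while the controls stay put, I'll report an effect of environment history.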